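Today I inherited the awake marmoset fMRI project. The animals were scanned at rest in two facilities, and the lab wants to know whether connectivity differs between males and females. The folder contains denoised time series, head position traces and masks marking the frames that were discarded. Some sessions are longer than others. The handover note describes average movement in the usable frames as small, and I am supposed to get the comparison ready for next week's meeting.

Small movement in usable frames is partly guaranteed by how they were chosen. What I don't know is how much each animal lost, whether to motion or global signal spikes. Its connectivity might rest on a short, unrepresentative remnant. Even a clean correlation check against mean displacement would leave that possibility open.

So the masks matter most. From them I'll get each animal's discarded frame total and retained share, and put these beside its mean displacement over kept frames. I'll also look up the scrubbing thresholds. The usual starting points of 0.5 mm and three standard deviations of global signal change come from humans, and that distance may be too generous for a marmoset.

I'll pick 1,000 grey matter voxels at random, hold them fixed, and calculate their pairwise connectivity. Each connection gets correlated across animals with each of my three columns. The facilities stay separate so that their differences can't drive the correlations. Scrambling each column many times gives me its null, and I want observed and null densities to share over 95% of their area in every case.

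What if even one column fails? I go back to the denoising and view each animal's connectivity histogram, looking for a near-zero peak and slightly positive mean. Corrupt images and unfixable normalisations go. So do animals more than three interquartile ranges below the first quartile of retained share, or above the third quartile of motion. I'm using share because totals would count against long sessions.

Then I redo all three tests. For a lingering failure I can remove animals individually, least retained first, until the tests pass, but if that eats up the sample I need better denoising.

I'll settle this before comparing sexes and show both initial and final overlaps. The cutoff is only customary, I have no validation for marmosets, and a pass reached by trimming is partly self-fulfilling. It won't clear any particular connection.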